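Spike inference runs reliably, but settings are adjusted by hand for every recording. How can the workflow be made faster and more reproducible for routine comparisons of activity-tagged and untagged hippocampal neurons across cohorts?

I'd replace the hand tuning with one frozen pipeline that sets its parameters from each recording's measured noise and frame rate. For two-photon GCaMP data, Suite2p followed by CASCADE is a good default, since CASCADE matches pretrained models to each cell's noise level. If you already trust OASIS, or use miniscope data, keep your method and automate its noise estimate, with decay constants starting around 0.4 to 0.7 seconds for GCaMP6f or 1.25 to 1.5 for GCaMP6s.

Choose about ten recordings spanning your cohorts and data quality, tune on half with tag identity hidden, and validate on the rest. Reasonable starting points are a neuropil coefficient of 0.7 for two-photon data, a 60 second rolling baseline and, if you need discrete events, a threshold of three noise standard deviations. Your old manual settings are useful here, because plotting them against noise often reveals the rule you were applying by eye.

Then run everything from one configuration file with pinned software versions. Have each run report motion, noise, baseline drift and a few example fits, and inspect only the sessions that fail preset limits. Automate the tag classification too, using reporter brightness relative to local background, and cache the extracted traces so that reruns are quick.

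Apply the same rules to tagged and untagged cells, but compare their baseline brightness, noise and transient shapes. Identical processing can still bias the comparison if the groups produce different amounts of fluorescence per spike. If your tag reports recent Fos induction in CA1, you may undercount tagged cells' spikes, since these cells can give smaller transients per spike even when decays match. That is uncertain outside slices, and only simultaneous electrical recording in your preparation settles it. Without that, report the result as inferred activity.

Finally, calculate the tagged versus untagged difference within each session, matched for running, and treat mice as the replicates. Rerun once with a stricter and a looser threshold to confirm that the conclusion holds.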